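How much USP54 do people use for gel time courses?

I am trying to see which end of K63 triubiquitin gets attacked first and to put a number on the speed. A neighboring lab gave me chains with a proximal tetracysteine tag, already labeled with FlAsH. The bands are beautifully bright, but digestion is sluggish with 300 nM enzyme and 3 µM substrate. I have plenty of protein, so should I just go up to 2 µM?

Change the label before you change the concentration. FlAsH impairs USP54, so these chains can understate its activity. More enzyme might give you a nice gel while leaving the rate wrong.

The arsenical binds thiols, and USP54 has a catalytic cysteine and three zinc sites, but that explanation is unproven. There is no established correction, and a desalting column may not help if bound dye is the culprit. Make a TAMRA substrate instead.

1. **Assemble new chains.** Use an acceptor ubiquitin in which a short, single-cysteine tail replaces the final glycine, confining it to the proximal end. React 180 µM K63 diubiquitin with ten times as much acceptor, plus E1, UBE2N/UBE2V1 and Mg-ATP, at 37 °C until the dimer is used up. Purify by cation exchange.
2. **Attach the dye.** Give the trimer one hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS containing 1 mM TCEP. Stop with 5 mM DTT, then clean up by dialysis and size exclusion.
3. **Check against unlabeled chains.** Choose your enzyme level on those, and compare the two substrates side by side with Coomassie. If the TAMRA version is slower, try undyed tagged chains, and unlabeled chains spiked with dye, to separate the possible causes.
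4. **Repeat the digest.** Your original concentrations are a good start, in PBS with 5 mM DTT at room temperature. Collect points over 1–60 minutes, run a 4–12% Bis-Tris gel, image TAMRA, and then stain.
5. **Read the low-conversion lanes.** Expect glowing monomer and unlabeled dimer, showing cleavage next to the proximal unit. Glowing dimer would indicate the distal bond. Dimer lingers because it is cut more slowly.
6. **Fit the decay.** The surviving trimer fraction, fitted to exp(−k_obs·t), gives an apparent rate.

While you rebuild, unlabeled chains can give you a ballpark speed, though not the bond.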